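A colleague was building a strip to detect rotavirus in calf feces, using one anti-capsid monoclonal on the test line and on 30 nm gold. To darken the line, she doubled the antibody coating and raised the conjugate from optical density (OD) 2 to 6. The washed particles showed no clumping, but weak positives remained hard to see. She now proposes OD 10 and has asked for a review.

The usual cure for a pale line is more detector, but here detector and capture antibody compete for the same epitope. The conjugate binds throughout migration and can leave the virus too well covered to be caught. A repeating capsid and well-washed, stable gold offer no guarantee against that.

She should map coating and dose together before going higher. Her reference is the lowest coating that keeps A540/A620 around 3 when OD 1 gold is salted. Blocked, washed preparations at 0.5, 1, 1.5 and 2 times that reference, checked for aggregation, should each be run at OD 0.5, 1, 2, 4, 6 and 8. Volume stays constant, and the range should straddle her current settings. Every condition needs weakly positive and negative fecal extracts in duplicate.

She should adopt the strongest stable condition that leaves negatives clear, testing beyond it if it borders the grid. Fading with added detector would suggest masking. The evidence is limited and inconsistent, however, and only her own map can show whether this strip prefers OD 0.5 or improves up to 4–6.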